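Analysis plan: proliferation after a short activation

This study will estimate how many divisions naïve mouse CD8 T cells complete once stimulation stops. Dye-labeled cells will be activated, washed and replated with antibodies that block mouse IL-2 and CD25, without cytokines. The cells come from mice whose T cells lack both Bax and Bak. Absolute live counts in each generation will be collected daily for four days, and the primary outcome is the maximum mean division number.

The usual first choice is to analyze the blocked cultures as they stand, and we will do so. That choice fails when cytokine deprivation kills cells before division levels off, as with human naïve T cells, which need IL-2 added alongside the blockers. Death from deprivation requires Bax or Bak, however, and our cells have neither, so no supplement is needed. We will divide the count in generation i by 2^i, calculate the mean generation using those values as weights, and report its maximum over time. Their sum will document survival.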